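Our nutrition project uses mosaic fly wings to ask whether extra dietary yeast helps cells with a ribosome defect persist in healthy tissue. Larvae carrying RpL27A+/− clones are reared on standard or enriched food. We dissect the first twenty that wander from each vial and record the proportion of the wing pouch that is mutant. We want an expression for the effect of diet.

Start with what determines one disc's value. Coverage, meaning mutant area over pouch area, depends on induction, growth and death. For Minute clones such as these, it is also much lower in males. Write:

coverage = batch baseline + D × enriched − G × male + noise,

where D is the diet effect, G is the sex gap, and each indicator is 0 or 1. Averaging within a batch and subtracting diets gives D − GΔp, where Δp is the male fraction on enriched food minus that on standard food. Nothing about taking the first twenty wanderers makes Δp zero, so the raw difference can invent or hide a benefit.

To isolate D, sort larvae by sex, heat-shock both diets together, and calculate enriched minus standard within each sex and batch. Keep both estimates, because diet might change G itself.

Then measure apoptosis among mutant cells within two cell diameters of healthy tissue, and in clone centres, using full-depth stacks. The sexes show no detectable difference in border death despite their coverage gap, which illustrates why area cannot stand in for killing. Extra coverage with unchanged border death would suggest that yeast affects growth.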